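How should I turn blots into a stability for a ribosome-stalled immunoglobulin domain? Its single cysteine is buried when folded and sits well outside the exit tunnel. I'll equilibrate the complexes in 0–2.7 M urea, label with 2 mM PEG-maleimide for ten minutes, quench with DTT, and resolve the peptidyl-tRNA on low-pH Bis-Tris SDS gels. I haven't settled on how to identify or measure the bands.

Shielding by the tunnel would be the first worry, but your cysteine is clear of it.

The difficulty lies in identifying a composite molecule across lanes with unequal pretreatments. Its mobility can reflect that pretreatment even after denaturation, so height alone is an unsafe guide. Your chain carries tRNA, and a lowered band could be omitted as a fragment or mistaken for the folding transition itself, giving a false midpoint.

Assign the bands first. For unknown reasons, peptidyl-tRNA can run faster after intermediate urea concentrations, so locate yours in a series without PEG-maleimide. Digest a portion of each sample with RNase A after incubation. These portions should line up at the free-chain position, showing that any dip depends on tRNA and is no sign of cleavage or unfolding.

In the labelled series, place boxes lane by lane and calculate labelled/(labelled + unlabelled) within the linear range. Fit those fractions to a two-state curve, fixing m at the isolated domain's value on the assumption that it is unchanged. Multiply m by the midpoint to obtain the stability.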